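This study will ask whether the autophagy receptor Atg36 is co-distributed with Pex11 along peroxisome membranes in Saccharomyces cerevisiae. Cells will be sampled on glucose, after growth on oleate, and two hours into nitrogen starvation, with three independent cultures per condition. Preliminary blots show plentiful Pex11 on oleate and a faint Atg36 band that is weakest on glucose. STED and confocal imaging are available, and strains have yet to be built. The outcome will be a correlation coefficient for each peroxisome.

Pex11 will receive HaloTag and be imaged by STED with silicon rhodamine, while Atg36-GFP will be recorded confocally. Halo generally labels more densely than SNAP, favouring a reliable outline. In STED, scarce Atg36 would probably yield chance dots that depress correlation, letting expression changes imitate changes in colocalisation.

Because the preference for GFP rests on signal quality rather than measured bias, we will pilot profile reproducibility on glucose. A separate Atg36-Halo strain will confirm location by STED.

GFP will be acquired first and registration checked. We will trace each peroxisome in STED, sample both intensities along the contour, and calculate Pearson's r. Distributions will be reported by culture alongside Atg36 intensity and compared with circularly shifted profiles. Growth times will be standardised and comparisons matched for organelle size. Mean Atg36 intensity will also be compared between exposed membrane and contacts, where unresolved neighbours can inflate r.

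Conclusions will be limited to confocal resolution. Near-zero coefficients from dim peroxisomes, or those below about 250 nm, will be reported as inconclusive.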